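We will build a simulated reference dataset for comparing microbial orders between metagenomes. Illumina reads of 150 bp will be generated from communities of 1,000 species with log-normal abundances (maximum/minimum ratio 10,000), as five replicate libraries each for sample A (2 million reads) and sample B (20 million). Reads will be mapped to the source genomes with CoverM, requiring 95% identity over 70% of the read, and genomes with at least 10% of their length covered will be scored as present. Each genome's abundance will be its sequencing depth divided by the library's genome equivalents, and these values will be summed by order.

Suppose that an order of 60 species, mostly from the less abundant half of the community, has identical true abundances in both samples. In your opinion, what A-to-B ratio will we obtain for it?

The obvious expectation is a ratio of 1, because dividing depth by genome equivalents cancels the tenfold difference in library size.

However, that works only for genomes that pass the presence filter. Covering 10% of a genome takes about 0.1× depth, or roughly 2,800 reads for a 4 Mb genome. With this abundance spread, the median species receives roughly 700 reads in A and 7,000 in B. Essentially every species in the lower half will therefore be scored absent in A, while about half of them, holding most of that group's abundance, will pass in B. Normalisation cannot restore those zeros, and all five replicates will share the loss.

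The ratio will thus be well below 1, and zero if none of the order's members ranks in roughly the top sixth of the community. Its exact value depends on how much those few abundant members contribute. Subsample B to A's depth before filtering, or the dataset will show a large difference where none exists.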